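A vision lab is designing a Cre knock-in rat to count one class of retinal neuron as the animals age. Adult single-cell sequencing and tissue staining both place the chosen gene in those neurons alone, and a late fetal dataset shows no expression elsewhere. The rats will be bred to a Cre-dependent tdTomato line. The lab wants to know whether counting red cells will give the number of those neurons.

A red cell arises when Cre removes a stop cassette, either in that cell or in any of its ancestors. The count therefore accumulates over development. If recombination occurs in all the embryo's founding cells, essentially the whole retina will be red, however selective the gene later becomes. Adult staining, fetal data and even a clean direct reporter in adults all look too late to detect this.

In mice, Tnfrsf17 (BCMA) belongs to antibody-secreting cells in adulthood, typically under 1% of spleen or marrow. It is also transcribed briefly at the 4- and early 8-cell stages, and constitutive BCMA-Cre labels the animal throughout.

To predict the count, then, follow the ancestors. Tabulate the gene in oocytes, zygotes, each cleavage stage, morulae, blastocysts, and implanting and early post-implantation embryos. Avoid pooling, which dilutes short pulses. Use rat data where available, since mouse timing may differ.

No transcript level is known to guarantee recombination, so examine several organs in the first litter alongside Cre-negative littermates. If the gene fires early, consider adult-induced CreERT2 with uninduced controls.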